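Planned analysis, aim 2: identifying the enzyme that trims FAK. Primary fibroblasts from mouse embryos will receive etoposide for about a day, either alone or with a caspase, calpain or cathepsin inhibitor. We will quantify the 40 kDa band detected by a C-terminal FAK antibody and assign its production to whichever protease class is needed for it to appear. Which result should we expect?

We should expect no protease to account for the band. Etoposide induces these cells to synthesise FRNK, which matches FAK's C-terminus, from its own transcript. The band survives caspase inhibition, and testing further inhibitors would still presume a cut.

We will first treat Fak exon 15 knockout fibroblasts, which lack FAK but retain the internal transcription unit, beside wild-type and vehicle controls. The band should appear despite having no parent. If it does, we will drop the inhibitor screen and run RT-PCR for FRNK's unique noncoding exon.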